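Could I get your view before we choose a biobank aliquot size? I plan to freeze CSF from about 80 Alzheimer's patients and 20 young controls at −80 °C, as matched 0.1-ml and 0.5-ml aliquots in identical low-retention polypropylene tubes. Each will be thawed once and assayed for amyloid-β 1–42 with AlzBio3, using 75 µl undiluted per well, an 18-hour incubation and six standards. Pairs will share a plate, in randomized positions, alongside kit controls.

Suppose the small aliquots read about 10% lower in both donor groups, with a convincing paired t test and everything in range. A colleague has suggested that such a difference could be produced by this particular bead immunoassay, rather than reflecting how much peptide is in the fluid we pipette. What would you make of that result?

Let's start with what the instrument sees. A bead lights up when it holds peptide that both antibodies can reach, so we are measuring accessible amyloid-β 1–42 in the 75 µl we deliver. The assay knows nothing about the storage tube. If both aliquots delivered the same fluid, randomized pairs would agree, because calibration error, antibody bias and donor-specific interference affect both alike.

For your colleague to be right, then, aliquot size must change the fluid in a way that lowers signal without removing peptide. Small aliquots could lose more CO₂ and become more alkaline, or more of their peptide could aggregate and hide its epitopes. But assay buffer and an 18-hour incubation should blunt modest pH differences, and one thaw gives little opportunity for aggregation at these concentrations. A similar drop in young controls also argues against masking by something specific to disease. Neither route is excluded, but neither is likely to supply a consistent 10%.

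Now let's draw the tubes. With a fifth of the volume, we have roughly twice the wetted plastic per microlitre, and more if the liquid coats the walls during mixing. This peptide is sticky and very dilute, and low-retention plastic does not abolish adsorption. If the large aliquot lost roughly 10% and the small one roughly 20%, we would get about your result. Evaporation would push the other way.

I would read this as a real reduction in peptide in the pipetted fluid, most likely through adsorption to the tube. We should bank 0.5-ml aliquots, keeping tube type and fill volume fixed, which also allows duplicate wells where 0.1 ml allows only one. To confirm the mechanism, we could add about 0.05% Tween-20 to a subset before aliquoting and expect the gap to shrink, but the choice needn't wait for that.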